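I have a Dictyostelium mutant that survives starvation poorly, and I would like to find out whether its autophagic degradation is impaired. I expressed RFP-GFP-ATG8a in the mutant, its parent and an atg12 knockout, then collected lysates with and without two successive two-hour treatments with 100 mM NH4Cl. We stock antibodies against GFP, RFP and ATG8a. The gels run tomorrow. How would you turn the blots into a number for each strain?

Plan to score the band near 54 kDa. Your reporter can lose ATG8a while RFP and GFP remain in one piece. If you dismiss that piece as an intermediate and measure the customary free GFP, every strain may read almost zero, hiding a real defect.

1. Work out your construct's fragment sizes, linkers included, and retain everything from 20 to 100 kDa.

2. Identify the bands. Full-length reporter, around 70 kDa, should bind all three antibodies. Cleaved RFP-GFP should bind only anti-GFP and anti-RFP.

3. Verify that RFP-GFP is weaker in the treated atg12 knockout than in the treated parent, although some may remain. This check matters because the pattern is known from only one construct and treatment.

4. From background-corrected anti-GFP signals, calculate fraction cleaved = RFP-GFP / (RFP-GFP + full-length reporter).

5. Look at 27 kDa. Add free GFP to both numerator and denominator only if it is present and depends on autophagy.

A reproducibly lower fraction than in the identically treated parent indicates impaired degradation, though it gives no absolute rate.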